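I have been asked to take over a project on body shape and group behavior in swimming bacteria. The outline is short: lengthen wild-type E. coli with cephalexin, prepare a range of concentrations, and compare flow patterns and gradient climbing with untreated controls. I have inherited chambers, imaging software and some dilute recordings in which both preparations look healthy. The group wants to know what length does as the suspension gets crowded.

What else does the drug change? If these cells express Antigen 43, elongating them can make them aggregate much more. My dilute recordings are no help, because those cells hardly touch. Could I normalize it away? No, sticking grows with crowding, just like the effect I want. Clumps might raise correlations and slow migration, but I can't assume even the sign of the error.

So my first job is a settling test and a look under the microscope, with and without drug, at my top concentration for my longest run. If nothing clumps, the strain can stay. If Antigen 43 makes clumps, I'll move the entire comparison into Δflu. I'll need to show that the untreated deletion behaves like wild type in both flow and chemotaxis, and that after elongation it still swims normally as separate cells.

Only then is the full series worth doing. I'll match volume fractions from around 0.0005 to 0.1 across several chamber heights, count cells where I film, and use dye to see the gradient.

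For flow, I'll Fourier transform the velocities and form E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is my field area. Crowded samples locate the peak q*, making π/q* my vortex size. The rise in E(q*) above dilute is my amplitude.

For chemotaxis, I need drift divided by motile fraction and squared swimming speed. Speed can double with density, so reusing one value could put me off fourfold. In differential dynamic microscopy I'll stick to the low-q plateau for long cells, since higher q reads too slow. I'll express each coefficient relative to its dilute value and graph it against amplitude. A single curve would point to flow as the link.

My instinct says longer rods should swirl more, but without adhesion I should anticipate less or the same. That isn't established across strains, so my height series must test it.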